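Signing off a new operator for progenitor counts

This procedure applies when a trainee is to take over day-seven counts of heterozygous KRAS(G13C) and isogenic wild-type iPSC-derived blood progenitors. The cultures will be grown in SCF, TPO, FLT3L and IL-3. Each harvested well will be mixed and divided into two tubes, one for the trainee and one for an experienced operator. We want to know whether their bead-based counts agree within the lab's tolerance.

Cytokines matter when the question is which genotype grows better. These mutants cycle more and die less than wild type in SCF/FLT3L but yield fewer cells with IL-3. Because labs' results differ, anyone ranking genotypes should check both conditions in their own cells. Here, however, both operators count the same harvested suspension. Whatever IL-3 does to that culture, it does equally to both tubes, so use the routine medium.

1. Mix each harvest just before dividing it, because settled cells give unequal aliquots.
2. Have each operator add viability dye and counting beads independently, since pipetting is part of the skill being assessed.
3. Acquire paired tubes in one session, so that waiting time does not separate the counts.
4. Calculate viable cells per tube as live-cell events divided by bead events, multiplied by beads added. This corrects for the fraction acquired.
5. Divide the trainee's count by the experienced operator's for each well, which cancels differences between cultures.

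Sign off the trainee when the paired ratios fall within the lab's tolerance.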